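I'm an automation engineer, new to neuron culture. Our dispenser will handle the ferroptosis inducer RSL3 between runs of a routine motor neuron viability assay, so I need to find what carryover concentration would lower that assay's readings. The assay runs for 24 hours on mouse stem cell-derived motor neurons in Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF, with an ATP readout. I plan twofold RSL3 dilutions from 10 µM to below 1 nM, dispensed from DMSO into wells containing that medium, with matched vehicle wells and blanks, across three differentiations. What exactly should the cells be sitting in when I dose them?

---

The aim is to find the concentration that disturbs this particular assay, so the test should reproduce the conditions that stray RSL3 would meet. Ordinary B27 contains vitamin E and other antioxidants that can mask ferroptosis, but the routine medium already omits them. β-mercaptoethanol helps cells acquire cysteine, which strongly protects against cystine uptake inhibitors such as erastin. RSL3 acts downstream, on peroxide removal by GPX4, so less protection is expected, and whatever remains belongs in the measured threshold.

The cells also change their medium. Over time they consume nutrients and release metabolites while the added thiol oxidises, and denser cultures often resist ferroptosis better. Fresh and conditioned medium could therefore give different thresholds. That would mislead only if this experiment introduced a wash, feed or plating density that routine runs lack. Background stress from omitting antioxidants is covered by the vehicle wells, and three differentiations will give a reasonable first view of batch variation.

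The plan is very likely sound as it stands. Dose the cells in the exact routine medium, meaning Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF, with DMSO matched across wells. Use plates prepared as for any normal run, so that the medium is fresh if the assay starts with a medium change and left in place if it does not.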